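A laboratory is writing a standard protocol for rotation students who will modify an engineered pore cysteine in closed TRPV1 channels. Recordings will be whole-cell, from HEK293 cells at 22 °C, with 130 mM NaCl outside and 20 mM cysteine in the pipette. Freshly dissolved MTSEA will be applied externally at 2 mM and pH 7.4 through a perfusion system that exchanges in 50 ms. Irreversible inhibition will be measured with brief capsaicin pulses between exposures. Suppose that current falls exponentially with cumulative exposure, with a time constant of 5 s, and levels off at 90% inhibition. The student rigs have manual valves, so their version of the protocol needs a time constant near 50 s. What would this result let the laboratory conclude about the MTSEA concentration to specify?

A 5 s time constant at 2 mM corresponds to an apparent rate constant of 100 per molar per second. If the rate is proportional to concentration, 200 µM gives 50 s. The question is whether this result establishes that proportionality.

Solution exchange is not limiting, since 50 ms is a hundredth of the time constant. MTSEA hydrolyzes over minutes, which matters little for fresh solution in this measurement. It can cross membranes, but 20 mM cysteine in the pipette should scavenge it inside. The 10% residual current is compatible with incomplete block of modified channels and does not undermine the fit.

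The slowness of the reaction is harder to set aside. MTSEA typically reacts with freely exposed thiols at tens of thousands per molar per second, hundreds of times faster than here. The cysteine might be poorly ionized, sterically hindered or exposed in brief flickers, all of which would preserve proportionality. Alternatively, the closed pore might expose it only about once every five seconds, for long enough that 2 mM modifies it almost every time. MTSEA might also occupy a saturable site before reacting. Either alternative can give the same exponential, yet tenfold dilution would slow modification less than tenfold, leaving it too fast for manual valves. A single concentration cannot distinguish these cases.

The laboratory can therefore regard 200 µM as a reasonable first estimate, but cannot yet specify it with confidence. Saturation is a risk, although nothing here demonstrates it. The plan should be to measure the time constant with freshly dissolved 200 µM MTSEA in a few cells on the fast rig, adopting that concentration if it gives about 50 s and otherwise adjusting it until the measured value does.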